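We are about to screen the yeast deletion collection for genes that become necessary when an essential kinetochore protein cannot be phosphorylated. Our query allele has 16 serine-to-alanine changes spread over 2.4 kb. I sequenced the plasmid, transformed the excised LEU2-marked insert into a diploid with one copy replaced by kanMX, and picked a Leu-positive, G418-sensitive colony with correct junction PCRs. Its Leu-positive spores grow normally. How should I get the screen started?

First amplify and sequence the whole gene from haploids of several independent transformants, checking all 16 sites. The diploid's wild-type copy can erase substitutions through recombination or repair while marker exchange and junction PCR still look correct. Your normal growth, and the entire screen, could therefore reflect a partial mutant. Use only a query confirmed at every site. If sites keep reverting, put the complete allele with its native promoter on a centromeric plasmid, recover deletion haploids carrying it, and sequence again. Screen alongside the wild-type gene on the same vector.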